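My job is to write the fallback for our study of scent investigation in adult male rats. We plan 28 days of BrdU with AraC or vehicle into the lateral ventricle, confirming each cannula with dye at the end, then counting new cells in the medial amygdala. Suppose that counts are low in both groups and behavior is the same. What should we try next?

A misplaced cannula is the obvious suspect, but the dye will let us exclude those animals.

Correct placement still leaves a stretch of brain between the outlet and the cells I care about. Where tissue disposes of a molecule faster than it can move inward, exposure stays confined near the source. Running the supply for longer needn't extend it.

That would explain both disappointments at once: too little label arriving to reveal divisions, and too little inhibitor to stop them. We might write off the amygdala as producing few cells, with no role in behavior, without having tested either claim.

In rats, BrdU and AraC given this way act chiefly around the ventricles and apparently spare the medial amygdala. Clearance is the probable explanation, though it hasn't been established.

My next step would therefore be a small cohort with AraC or vehicle in the pumps and intraperitoneal BrdU for everyone, once daily throughout. Labeling should return, but the AraC effect may remain near zero, so I'll count the anteroventral periventricular nucleus alongside the amygdala. If neither count drops, I'll check delivery and dose. If both drop, we can return to behavior. If only the periventricular count drops, the pump works but probably misses our progenitors, and I'll propose either a different target or local infusion with its own test of knockdown. This cohort is worth running before the main study.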